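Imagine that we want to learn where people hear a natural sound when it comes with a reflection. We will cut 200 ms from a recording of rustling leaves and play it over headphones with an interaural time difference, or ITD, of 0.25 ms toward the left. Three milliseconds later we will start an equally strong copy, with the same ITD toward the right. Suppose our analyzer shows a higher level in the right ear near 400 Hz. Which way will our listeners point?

You may be tempted to say right. But slide the analyzer up in frequency and the ears take turns being stronger. The left gain is 2|cos(πf(D+T))| and the right is 2|cos(πf(D−T))|, where D is the delay and T is the ITD's size. So always look at the whole spectrum.

With 0.2–11 kHz noise and these ITDs, people mostly point to the first sound at delays from about half a millisecond to eight. At a quarter of a millisecond they point to the second, probably because level differences then agree across frequency.

Could we just average the timing cues? During the overlap, they center near zero. Listeners likely give extra weight to moments when the envelope climbs, so let us do that. Take 64 gammatone bands from 0.2 to 1.5 kHz. Turn each envelope's slope into a z-score, calculate 1/(1+exp(−z)), and multiply across ears. Build a histogram of instantaneous ITDs with those weights and see which way it leans.

Leaves can crackle, and for clicks, local level differences may still decide. We will therefore predict left, and check our recording with a few listeners first.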